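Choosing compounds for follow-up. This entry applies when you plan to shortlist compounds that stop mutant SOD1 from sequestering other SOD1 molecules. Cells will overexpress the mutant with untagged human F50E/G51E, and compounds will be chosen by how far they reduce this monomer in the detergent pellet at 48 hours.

Overexpressed alone, this monomer becomes about as insoluble as A4V by 48 hours. If failure to dimerize is responsible, replacement monomers could too.

1. Fractionate your exact construct alone beside wild type and A4V, three times under screening conditions, because pellet-to-supernatant ratios reveal what needs no mutant.

2. Do not substitute microscopy, because the human monomer's fluorescent fusions look soluble.

3. If its ratio is well above wild type, hits could merely be changing the monomer's own solubility, so postpone shortlisting until you have independent evidence of association.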